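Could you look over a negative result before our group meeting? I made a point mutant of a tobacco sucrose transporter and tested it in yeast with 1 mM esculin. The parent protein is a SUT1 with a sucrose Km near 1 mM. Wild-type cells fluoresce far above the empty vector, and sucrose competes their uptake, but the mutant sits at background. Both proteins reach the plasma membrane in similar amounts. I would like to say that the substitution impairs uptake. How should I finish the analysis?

Your reading is sound, and you can keep the standard assay. A background result at 1 mM is misleading when the protein is naturally of low affinity, as SUT4 types tend to be. Even the wild type can then be invisible, and something like 8 mM at pH 5 is worth trying. Your parent is a high-affinity SUT1 with clear, specific uptake, so it needs no such increase.

Divide each well's fluorescence by its OD600 and subtract the mean of the empty-vector wells on that plate. Express the corrected mutant value as a percentage of the corrected wild type. Plot the individual cultures, and show the vector scatter so that people can see the detection limit. Put the localization and competition results beside that plot.

Esculin results are not uniform across labs, so check as usual that the difference repeats in independent transformants on another day. You can then report that the substitution reduces esculin uptake to background at 1 mM. That supports impaired transport without claiming whether binding or turnover has changed.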